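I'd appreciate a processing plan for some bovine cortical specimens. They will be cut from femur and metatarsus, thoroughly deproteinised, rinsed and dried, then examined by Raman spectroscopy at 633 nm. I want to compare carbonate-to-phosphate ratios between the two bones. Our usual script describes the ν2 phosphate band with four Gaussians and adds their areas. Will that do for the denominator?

Your usual script is right for these specimens. The case that needs more is whole bone, where organic matrix adds a shoulder near 393 cm⁻¹. Counting that as phosphate enlarges the denominator and lowers the carbonate-to-phosphate ratio, which is why a separate Gaussian is recommended there. Thorough deproteinisation removes the matrix before you record anything, and four phosphate Gaussians describe the band that remains. A fifth would have no organic shoulder to account for.

Collect spectra at several spots on each specimen with fixed acquisition settings, and average them by specimen. Subtract the background as you normally would, run the four-component fit, and look over the residuals as for any fitted band. Measure the carbonate area in a consistent way, then divide it by the sum of the four ν2 areas. Include some repeat measurements so that you know your scatter.

Keep the script as it is, apply it identically to femur and metatarsus, and compare the resulting ratios.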